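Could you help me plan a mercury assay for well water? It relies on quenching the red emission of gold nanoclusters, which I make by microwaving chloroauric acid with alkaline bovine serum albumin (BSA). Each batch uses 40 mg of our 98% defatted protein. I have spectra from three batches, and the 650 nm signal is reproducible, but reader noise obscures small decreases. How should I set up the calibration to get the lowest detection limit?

Your signal comes from gold enclosed in albumin, where bound fatty acids modestly improve emission. Defatting removes them, so restore brightness before calibrating.

Keep the 98% purity, which matters most. Add six palmitic acid molecules per protein, or 62 µL of a 15 mg/mL ethanol stock per batch, before or immediately after synthesis. Expect roughly a quarter more quantum yield. If you prefer no additive, buy ≥98% BSA that has not been defatted.

A better detection limit is not guaranteed, so run mercury standards with supplemented and ethanol-only clusters of equal age.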